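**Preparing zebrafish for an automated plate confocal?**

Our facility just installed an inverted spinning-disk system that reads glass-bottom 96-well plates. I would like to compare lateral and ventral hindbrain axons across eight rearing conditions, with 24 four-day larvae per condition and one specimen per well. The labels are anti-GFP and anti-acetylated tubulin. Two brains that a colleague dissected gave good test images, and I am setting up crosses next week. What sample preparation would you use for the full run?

**Best answer**

Fix in trichloroacetic acid (TCA), then let collagenase free the brains. Eyes, jaws and gills obstruct those axons on a plate imager too, and the usual paraformaldehyde fixation and dissection would mean about sixteen hours of forceps work for 192 larvae.

The choice has to be made at collection. TCA does not cross-link proteins, which is probably why the bodies digest so readily. Don't count on the same behavior after paraformaldehyde.

1. Make PBST by adding Triton X-100 to PBS at 1%.
2. Anesthetize each group and fix in 2% TCA in PBST, either for several hours at room temperature or overnight at 4°C.
3. After several PBST changes, rock in collagenase at 1 mg/mL in PBS for 10–20 minutes.
4. Watch closely, and wash several times with PBST once larvae start coming apart. Stop at 20 minutes regardless.
5. Tip them into a dish of PBST and swirl gently. Eyes and brains come free, the brains often trailing spinal cord.
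6. Collect the brains and block for an hour in PBST containing 5% normal goat serum and 2% bovine serum albumin. You need neither methanol nor proteinase K.
7. Start both primaries at 1:1,000, wash, and follow with secondaries at 1:500. Run each incubation overnight at 4°C.
8. Wash and transfer to wells in PBS, checking orientation. For precise positioning, use a well cut from layered electrical tape on a slide and roll the brain by moving the coverslip.

Raise spares, since there is no established recovery rate or best collagenase type. Rehearse at room temperature with 10, 15 and 20 minute digestions, scoring intact brains per larva and continuity of stained tracts.

Locate specimens by fluorescence, as they look indistinct in bright field. Keep the GFP antibody rather than relying on native signal, and validate any further antibodies against paraformaldehyde-fixed material.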